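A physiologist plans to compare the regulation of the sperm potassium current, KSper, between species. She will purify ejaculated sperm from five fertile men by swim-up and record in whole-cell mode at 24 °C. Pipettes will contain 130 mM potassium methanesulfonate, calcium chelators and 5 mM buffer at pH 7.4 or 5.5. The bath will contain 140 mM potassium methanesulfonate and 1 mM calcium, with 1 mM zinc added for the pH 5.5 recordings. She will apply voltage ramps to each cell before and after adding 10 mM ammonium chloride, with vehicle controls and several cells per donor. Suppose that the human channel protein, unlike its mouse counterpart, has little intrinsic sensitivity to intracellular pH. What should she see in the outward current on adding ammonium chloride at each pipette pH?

Ammonium chloride supplies ammonia, which crosses the membrane and takes up protons, raising intracellular pH despite the modest pipette buffering. A strongly pH-gated channel, like that of the mouse, would respond with a large rise in outward current, especially from pH 5.5. A channel with little pH sensitivity would not. Indirect effects should be small, because the chelators hold internal calcium low, bath calcium suppresses monovalent current through CatSper, and zinc blocks the proton current that an acidic pipette would otherwise drive.

Could exposure to seminal plasma mask a pH response? Swim-up, bath solution and whole-cell dialysis remove soluble components, so any modification would have to be persistent. More decisively, this channel is assumed to have little sensitivity to mask, and masking would only push towards the same flat result.

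She should therefore see little or no change in outward current on adding ammonium chloride at either pH 7.4 or pH 5.5, with the ramps nearly overlapping their own baselines and resembling the vehicle controls.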